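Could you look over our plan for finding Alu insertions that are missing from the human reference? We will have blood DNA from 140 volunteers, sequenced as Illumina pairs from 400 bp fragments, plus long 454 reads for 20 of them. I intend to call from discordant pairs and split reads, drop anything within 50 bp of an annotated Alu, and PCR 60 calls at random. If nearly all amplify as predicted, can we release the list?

Not with that filter alone. Human Alu candidates near 7SL RNA annotations are often false, and 60 random PCRs can easily miss so small a class. The evidence is PCR of gene-interrupting calls, with no matched comparison. Read pairs flanking reference Alus also mimic insertions, judging from inspected alignments rather than counted errors. Widen your Alu pad to one fragment length, 400 bp, for pairs, and remove it for the long split reads, which cross the junction directly. Then drop every candidate within 200 bp of a 7SL annotation before drawing your PCR sample.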